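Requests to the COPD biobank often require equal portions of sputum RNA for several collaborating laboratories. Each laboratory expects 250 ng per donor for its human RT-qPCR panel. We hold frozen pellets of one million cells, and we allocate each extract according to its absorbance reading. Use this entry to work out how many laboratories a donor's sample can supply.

1. Vortex each pellet in Buffer RLT Plus for 5 minutes with 0.5 and 1.0 mm ceramic beads. Otherwise, bacteria probably remain intact, and their DNA escapes removal and inflates your apparent stock.
2. Spin at 12,000 × g for 1 minute, pass the supernatant through the gDNA eliminator column, and purify the flow-through. This avoids repeated DNase digestion, which degrades RNA.
3. Confirm clearance by universal bacterial PCR without reverse transcription, because evidence is limited.
4. Only then divide the yield by 250 ng, rounding down. That mass still includes bacterial RNA.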